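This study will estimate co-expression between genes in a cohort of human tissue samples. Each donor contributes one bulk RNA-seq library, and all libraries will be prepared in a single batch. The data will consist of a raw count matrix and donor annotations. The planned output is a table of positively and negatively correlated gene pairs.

Counts arise from libraries of unequal size, and many genes do not rise proportionally. Global scaling can therefore leave or introduce trends that create or hide correlations, even in one batch with a clean PCA. After normalization, we will calculate each gene's Spearman correlation with log library size across the n samples. If clearly more than 5% fall outside ±2/√n, we will correct gene-wise, using RUV-III or each gene's residuals from regression on log library size, and retest. Because correction can erase confounded biology, we will verify that known co-expression survives.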